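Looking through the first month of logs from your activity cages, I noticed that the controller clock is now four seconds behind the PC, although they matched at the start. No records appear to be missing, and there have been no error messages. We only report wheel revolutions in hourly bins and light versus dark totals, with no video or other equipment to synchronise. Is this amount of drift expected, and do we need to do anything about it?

Yes, that's expected, and it won't affect your results. Four seconds in a month is about 1.5 parts per million, well within the 20 or so typical of a quartz clock. It amounts to about 0.1% of an hourly bin, and even a year's drift would be under a minute.

Carry on using the data without correction. Just sync the controller to the PC before each new experiment, rather than during a recording, where a clock jump could create a small gap or duplicate timestamps.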